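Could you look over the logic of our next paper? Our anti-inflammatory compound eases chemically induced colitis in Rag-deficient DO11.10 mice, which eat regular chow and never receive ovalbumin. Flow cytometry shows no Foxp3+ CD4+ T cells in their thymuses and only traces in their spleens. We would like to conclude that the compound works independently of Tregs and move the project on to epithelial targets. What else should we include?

Your conclusion requires a colon without Tregs, and neither organ you stained establishes that. Ovalbumin-naive mice with exactly your results can have a higher Foxp3+ percentage among gut CD4+ T cells than wild-type animals. Experience varies across labs, so look before redirecting the project.

First, obtain colonic lamina propria Treg frequencies and counts from untouched, vehicle-treated and compound-treated mice, with a wild-type reference. Any other tissue or diet in your claim needs its own measurement.

If you find Tregs, confirm that they carry the transgenic receptor and diminish on purified casein diet, preferably introduced before weaning. Some will probably remain, so that diet does not supply a Treg-free control. Do not dismiss them as thymic escapees because of Helios, Neuropilin-1 or Treg-specific demethylation, as this gut population can share all three features.

Then cross in a Foxp3-driven diphtheria toxin receptor, verify depletion in the colon, and compare compound with vehicle again. Protection that survives depletion would support your claim. The presence of Tregs alone does not show that the compound needs them.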